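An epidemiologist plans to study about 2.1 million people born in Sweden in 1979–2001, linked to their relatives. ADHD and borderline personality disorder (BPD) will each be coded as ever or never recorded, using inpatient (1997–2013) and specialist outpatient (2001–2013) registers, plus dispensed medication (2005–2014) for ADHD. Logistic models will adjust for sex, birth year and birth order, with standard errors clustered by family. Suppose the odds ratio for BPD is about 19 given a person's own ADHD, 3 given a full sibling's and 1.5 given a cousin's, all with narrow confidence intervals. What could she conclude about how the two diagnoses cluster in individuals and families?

The registers cover different ages for different people. Someone born in 1979 was 22 when outpatient recording began, while someone born in 2001 was only 12 at the end, too young for most BPD diagnoses. Cases will be missed, but birth-year adjustment removes much of the resulting cohort distortion. Remaining misses would generally weaken associations, and are very unlikely to create an odds ratio of 19 or this gradient across relatives.

Clinical contact is another consideration, because assessment for one condition makes recording of the other likelier, especially with overlapping symptoms. This could appreciably inflate the within-person figure. Explaining the family results, however, would require referral effects strong enough to triple the odds in siblings and extend to cousins, which is unlikely to be the whole explanation.

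She can conclude that recorded ADHD and BPD co-occur strongly in individuals and cluster together in families, with the association weakening as relatedness falls. This supports shared familial liability and is consistent with a genetic contribution. The figures are odds ratios for recorded diagnoses, and they neither separate genes from shared environment nor show that ADHD causes BPD.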